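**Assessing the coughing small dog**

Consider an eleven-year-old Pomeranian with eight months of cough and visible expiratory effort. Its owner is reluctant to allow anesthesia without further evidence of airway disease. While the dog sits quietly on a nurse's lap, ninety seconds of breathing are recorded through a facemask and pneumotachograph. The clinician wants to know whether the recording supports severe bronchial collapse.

Read the recording on a time axis first. A severely affected dog may expel most of its breath at once and spend roughly three quarters of expiration releasing the remainder. A flow-volume loop compresses this tail and may show no scooping.

Verify the baseline and select five to ten regular breaths, ending each at the next sustained inspiration. On the flow-time trace, find where flow descends through 25% of its expiratory peak. The time remaining, divided by total expiratory time (Te), is the low-flow fraction. Then plot the volume yet to be exhaled, V(t), and calculate its area percentage, 100 × ∫V(t)dt / (tidal volume × Te).

A median fraction above 0.14 or a median area of 31% or less raises suspicion. An increased ratio of peak expiratory to peak inspiratory flow adds support. Make sure the tail is repeatable and is not a leak or resting pause.

These thresholds are provisional and need local checking against blinded bronchoscopy. Their ability to detect milder disease or distinguish other causes of cough is unknown, and normal findings do not exclude collapse.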